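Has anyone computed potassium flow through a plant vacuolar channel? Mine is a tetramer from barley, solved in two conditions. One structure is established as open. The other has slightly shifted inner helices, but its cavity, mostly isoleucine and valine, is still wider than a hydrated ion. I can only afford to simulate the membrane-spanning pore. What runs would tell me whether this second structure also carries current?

You need runs in which the whole protein is free. People often tether a trimmed pore to keep its shape, but that can block the small inward helix movement that lets a nonpolar cavity shed water. A shut channel then appears open.

For both structures, use backbone tethers only during about 50 ns of filling after minimization. Take them all off and simulate for 200 ns or longer with no voltage. Move on once hydration, helix spacing, lining side chains and hinge hydrogen bonds are steady.

Keep them off for five to ten microsecond-long replicas at 300 mV in 1 M KCl. The field is voltage over box height, and current is net crossings times the elementary charge over time.

Much less water together with much less current than the open form indicates a non-conducting relaxed state. The cavity need not empty. Rule out lipid entry and subunit separation, and make sure any narrowing is slight, recurs and spares the open form. Evidence beyond BK relatives is thin, so compare with vacuolar recordings.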